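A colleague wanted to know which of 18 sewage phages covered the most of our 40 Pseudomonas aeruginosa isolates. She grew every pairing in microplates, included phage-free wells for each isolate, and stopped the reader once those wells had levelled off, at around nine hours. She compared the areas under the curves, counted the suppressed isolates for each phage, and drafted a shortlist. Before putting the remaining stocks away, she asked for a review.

The usual virulence index ends at the control's stationary phase, as this analysis does, and so it favours fast killers. Some phages only lyse cultures later. Their wells would still resemble the controls at nine hours, and a broad-range candidate could miss the shortlist. The essential correction is to repeat the screen with a fixed 0–24 hour window.

1. Infect 200 µL of exponential culture at OD600 0.1 with about 0.1 phage per cell, and read every 15 minutes for 24 hours.
2. Divide each infected curve's total area by that of the same isolate's control. Count the isolate as susceptible below 0.8, after checking that replicate controls do not stray that far. Early lysis followed by regrowth generally still removes enough area to count.
3. Record speed separately, as the first time the cumulative area ratio goes under 0.8.
4. Rank by isolates suppressed, then shortlist for complementary coverage, keeping late lysers. Sequence early to exclude temperate phages.
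5. Rescore at the old endpoint and examine every changed call to tell late lysis from regrowth. Pilot a longer run if infected wells are still falling relative to controls at the end.
6. Confirm hits by plating dilutions, ideally of purified phage, because crude lysates may carry other antibacterial agents. Try 0.3% top agar before rejecting a hit, since jumbo plaques can be invisible at 0.5%. Expect some disagreement, as liquid assays can also miss siphoviruses and phages with turbid plaques.

The evidence for late lysis is narrow and does not extend to all jumbo phages, so step 5 is how she will learn whether it matters here. A day is a practical window rather than a proven optimum. Her original score remains useful for judging speed, but neither score is known to predict success in patients.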